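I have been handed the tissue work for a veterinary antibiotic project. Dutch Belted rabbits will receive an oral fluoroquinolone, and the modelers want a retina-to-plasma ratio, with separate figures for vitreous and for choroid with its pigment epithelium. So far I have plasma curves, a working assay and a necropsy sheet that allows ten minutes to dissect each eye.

A rushed ratio could credit the retina with drug actually bound to stray melanin, which fluoroquinolones favor. I need cleaner separation than fresh tissue allows.

I'll draw the fluids before enucleation, firm the globe in 10% neutral buffered formalin, and only then peel the retina. Ninety minutes at room temperature suits rats, so I'll start there and let histology guide the rabbit timing. Washout worries me, but pigmented rat eyes seem to keep most of their drug. That's thin support for rabbits, so I'll first compare whole posterior walls from fixed and unfixed partner eyes.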